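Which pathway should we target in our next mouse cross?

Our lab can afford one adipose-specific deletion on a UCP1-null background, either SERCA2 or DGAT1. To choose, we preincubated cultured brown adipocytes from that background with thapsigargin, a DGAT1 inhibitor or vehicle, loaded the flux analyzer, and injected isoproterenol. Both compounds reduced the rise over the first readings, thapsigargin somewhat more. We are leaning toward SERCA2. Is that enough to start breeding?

Hold off on breeding, because that ranking could reverse. Your first readings came from cells already exposed to the compounds. Thapsigargin can push resting respiration upward without altering the isoproterenol peak, and every unit of that push then counts as a unit of inhibition. Preincubation hides the shift. Drug-only wells will not rescue the subtraction, since using them assumes that the drug's effect stacks on top of the agonist's.

Run the plate again with the compounds injected during the recording.

1. Measure untreated respiration (B) in medium containing glucose and 2% fatty-acid-free albumin.
2. From port A, deliver vehicle, 5 μM thapsigargin or your DGAT1 inhibitor. Include a positive control with both ATGL and HSL blocked, which should lose most of its response.
3. Measure every six minutes for roughly an hour to establish the post-drug rate (D).
4. Deliver 100 nM isoproterenol and capture the peak (P).
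5. Finish with oligomycin, to verify ATP linkage, and then antimycin A.
6. Inspect the complete curves and tabulate D − B, P − D and P − B for every group.
7. Rank the compounds by 1 − (P − B)compound / (P − B)vehicle, using group means.

The last step should drive your decision. A compound that only reduces P − D has given you no evidence for deleting its target. One that reduces P − B in healthy cells is a credible lead.

In this cell type, expect DGAT1 inhibition to remove about half of the response and thapsigargin little or none. The evidence is thin and comes from culture, so it may not carry over to beige fat, muscle or whole mice.

Before dropping SERCA2, remember that a ceiling, compensation or drug binding to albumin can leave a peak intact. Check spare capacity in parallel FCCP wells, and see whether SERCA2 knockdown and 20 μM BAPTA-AM agree with the drug.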